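Dear Student,

Brilliant marker staining might persuade you that a lung organoid recipe is ideal. Yet forcing these miniature tissues to mature by withdrawing growth signals, on top of a maturation drug, can leave them sickly and hard to separate into living cells. Nobody knows why.

Likewise, cooking dried blood overnight in extraction buffer improves the human DNA yield, while scarce malaria DNA can inexplicably vanish. An hour or two preserves it. Both harsher treatments deliver less of what was wanted.

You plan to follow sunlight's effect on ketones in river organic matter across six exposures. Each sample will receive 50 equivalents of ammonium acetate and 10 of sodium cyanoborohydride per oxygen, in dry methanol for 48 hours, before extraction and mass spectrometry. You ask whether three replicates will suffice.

Your dose, like those treatments, is forceful and has no gentler comparison, so it may lie beyond the best yield. Amine products are your living cells or parasite DNA. Replicates could agree beautifully while all missing ketones, and healthy carbon recovery could reassure you as falsely as human DNA does.

This labelling peaks near 10 and 2 equivalents, on evidence from one river material. Yours roughly halves the nitrogen-containing signal, for reasons unknown. First compare 2/0.4, 10/2 and 50/10, choose where that signal and extracted nitrogen peak, and set replication from the scatter there. Unlike the blood extraction, this reaction benefits from waiting. A week raises conversion but loses carbon, so give every exposure the same duration.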